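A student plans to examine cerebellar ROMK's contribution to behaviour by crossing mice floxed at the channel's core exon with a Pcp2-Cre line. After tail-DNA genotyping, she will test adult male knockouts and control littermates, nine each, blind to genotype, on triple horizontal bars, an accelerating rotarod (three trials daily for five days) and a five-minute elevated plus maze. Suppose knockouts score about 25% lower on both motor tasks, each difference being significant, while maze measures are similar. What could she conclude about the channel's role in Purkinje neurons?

Consider what the mouse brings to each test. It has to grip a bar, keep pace with an accelerating rod and recover between trials, so a dehydrated or weak animal could score poorly with a normal cerebellum. That matters because renal ROMK loss causes salt wasting and heavy urine output. However, Cre would have to delete it in a substantial share of the relevant tubule cells. Pcp2-Cre acts mainly in Purkinje cells, and scattered renal recombination is unlikely to cost a quarter of motor performance. Extensive loss, including through unnoticed germline deletion, would tend to show itself through thirst, wet bedding or poor growth. Including the deleted allele in the tail PCR is an easy way to exclude the germline route.

The mouse also needs to see its surroundings, and Pcp2 drivers commonly act in retinal bipolar cells. To explain the result, ROMK loss there would have to cause substantial visual impairment. There is little reason to expect that, and both motor tasks rely heavily on touch and proprioception.

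Finally, handling, waiting and being placed at a height could make an anxious animal freeze or jump. Both genotypes experience the same steps, though, and similar open-arm behaviour and total entries in the maze argue against a difference in fear or activity large enough to impair both tasks. The deletion itself is permanent, so it will not fade during testing.

With routine confirmation of Purkinje cell deletion and comparable body weights, she could reasonably conclude that ROMK in Purkinje neurons contributes to normal motor coordination and balance in adult male mice, with no detectable effect on anxiety-like behaviour in this maze. A motor learning claim would require a difference in improvement across the five days. Because Pcp2-Cre becomes active while the cerebellum is still maturing, the result would not distinguish a developmental role from an ongoing role in adult firing.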